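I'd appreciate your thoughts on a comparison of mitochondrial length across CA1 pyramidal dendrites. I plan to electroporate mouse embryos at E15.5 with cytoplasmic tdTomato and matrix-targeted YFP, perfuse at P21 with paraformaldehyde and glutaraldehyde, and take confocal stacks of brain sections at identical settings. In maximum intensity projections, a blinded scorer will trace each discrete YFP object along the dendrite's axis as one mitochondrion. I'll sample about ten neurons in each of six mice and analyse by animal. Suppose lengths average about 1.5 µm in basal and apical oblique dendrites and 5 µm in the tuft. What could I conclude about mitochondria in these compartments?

Counting each fluorescent object as one mitochondrion works best in flat cultured cells, where tubules are well separated and the matrix is fairly uniform in width. It assumes that a gap in matrix signal marks the end of an organelle. That is less secure in brain dendrites, where mitochondria can form swellings joined by very thin necks containing almost no matrix. Such necks can fall below your detection threshold even though the outer membrane is continuous.

The effect needn't be large to matter. Three 1.5 µm swellings with short connections would make one mitochondrion about 5 µm long, accounting for your entire difference. Constriction would have to be commoner in basal and oblique branches than in the tuft, but that is plausible, since it responds to calcium and these compartments receive different inputs. Blinding and identical settings would faithfully preserve the error.

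Projection can also merge overlapping mitochondria, although a threefold effect in thin tuft branches is unlikely and you can check it in the original stacks. Fragmentation before fixation is a smaller concern with prompt perfusion using both aldehydes, as it would have to be strongly and consistently selective for particular layers.

You could conclude that mitochondrial morphology differs by compartment, with continuous matrix-labelled segments about three times longer in the tuft. You could not yet conclude that whole mitochondria are three times longer there, or that fission and fusion rates differ, because the short objects may be beads within longer organelles. Report the measurement as matrix segment length, and add an outer membrane label in a subset of neurons to see whether it bridges the YFP gaps. Serial electron microscopy would settle connections too fine for confocal imaging. If the outer membrane ends where the YFP does, the claim about organelle length would hold.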